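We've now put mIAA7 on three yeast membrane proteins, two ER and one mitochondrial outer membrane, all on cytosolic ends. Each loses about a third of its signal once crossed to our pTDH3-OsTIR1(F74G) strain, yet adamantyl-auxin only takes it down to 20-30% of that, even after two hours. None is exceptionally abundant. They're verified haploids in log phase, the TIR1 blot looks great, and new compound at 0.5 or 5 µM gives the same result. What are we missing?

My best bet is that you have too much TIR1. Driving it from pTDH3 can both increase basal loss and leave more target after auxin, possibly because excess TIR1 occupies the degron and the SCF ligase separately instead of bridging them. A strong blot doesn't tell you how much is functional. I'd consider these causes in order:

1. TIR1 is overexpressed. Replace pTDH3 with a single copy driven by pADH1, which already supplies enough receptor. Targets like yours can then fall by about 90% in 30 minutes and over 95% in an hour. Keep the adamantyl-auxin at 0.5 µM, which works well with F74G. If the leak persists, try the weaker pRNR1, or induce TIR1 with estradiol about an hour before ligand.

2. The remaining signal isn't intact protein. If you're measuring fluorescence, autofluorescence or a cleaved fluorophore can set a floor. Subtract an untagged control and quantify the full-length band on a blot.

3. Membrane extraction is limiting, or one pool is shielded. Integral proteins at both sites generally need Cdc48 for removal, and binding partners can hide a degron. Such proteins usually degrade well, though, so this is unlikely to explain all three. Try a longer flexible linker, or the other terminus if it's cytosolic.

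I'd start the promoter swap now, on just one target. The penalty for excess TIR1 varies between proteins, so blot the pADH1 and pTDH3 strains side by side at 0, 15, 30, 60 and 120 minutes. Use TIR1-negative sister spores as your baseline, in case the cross itself changed expression.

If a plateau above 10% survives, test a soluble mIAA7 protein of similar abundance in the same TIR1 background. If the soluble protein also stalls, work on TIR1. If it vanishes, suspect extraction or access. Include a ligand plus cycloheximide arm (100 µg/ml), since clearance only there means new synthesis is sustaining the plateau. After that, try AID*, or add transcriptional shutoff with a tet-off promoter.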